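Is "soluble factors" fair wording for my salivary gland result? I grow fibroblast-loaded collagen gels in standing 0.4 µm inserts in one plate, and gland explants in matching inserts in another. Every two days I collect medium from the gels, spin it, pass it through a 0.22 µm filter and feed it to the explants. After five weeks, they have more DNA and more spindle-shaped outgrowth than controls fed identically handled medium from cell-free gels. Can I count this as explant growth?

Yes. Doubt arises when standing inserts share a well for weeks, because fibroblasts can reach the neighboring specimen and add their own cells and matrix. Labs have had mixed results on that, so anyone sharing wells should check their recipient for a source cell marker.

Your gels sit in another plate, and only spun, filtered medium reaches the explants. The fibroblasts therefore have no way to get there. Compare the groups as usual across independent preparations, count the outgrowth as the explants' own, and report that fibroblast-conditioned medium promotes growth without cell contact.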